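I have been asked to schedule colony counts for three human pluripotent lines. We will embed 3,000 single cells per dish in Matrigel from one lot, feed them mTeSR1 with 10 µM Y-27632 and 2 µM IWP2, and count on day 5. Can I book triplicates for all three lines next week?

Matrigel batch variation is the usual worry, but one lot covers everything.

More interesting is that lone cells depend heavily on their medium, and an omitted ingredient can make a competent line look feeble. In Essential 8, sparsely embedded cells can die despite Y-27632, while adding 1% albumin can give survival like that with 10% CloneR. Labs differ on this, so I would check it if we used that medium.

That problem requires albumin to be missing, though, and mTeSR1 already contains it. My cells will have albumin and ROCK inhibitor together from the start, so I need no supplementation pilot. I will book nine dishes, seed on Wednesday in the planned medium, count on Monday, and report colonies as a percentage of cells seeded.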